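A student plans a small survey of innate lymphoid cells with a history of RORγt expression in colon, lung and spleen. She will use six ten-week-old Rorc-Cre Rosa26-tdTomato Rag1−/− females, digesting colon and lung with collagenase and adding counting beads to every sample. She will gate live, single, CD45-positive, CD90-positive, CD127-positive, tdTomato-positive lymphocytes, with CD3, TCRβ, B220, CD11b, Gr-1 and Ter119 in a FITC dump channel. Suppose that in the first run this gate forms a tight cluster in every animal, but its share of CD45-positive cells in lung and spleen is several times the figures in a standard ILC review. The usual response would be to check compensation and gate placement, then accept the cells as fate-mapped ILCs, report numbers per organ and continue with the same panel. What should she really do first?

The first issue is whether the review's percentages are comparable. Standard figures generally describe mice with intact adaptive immunity, whereas Rag1−/− animals lack mature T and B cells. Those typically make up around 80% or more of splenic leukocytes, so removing them would raise the share of an unchanged population about fivefold. The effect is smaller in lung, but ILCs also tend to expand when they do not compete with T cells for cytokines. A severalfold excess is therefore unsurprising.

T cell contamination would ordinarily be the main concern, because thymocytes express RORγt and their descendants remain tdTomato-positive, often with CD90 and CD127. Here the Rag1 deficiency removes that source, with CD3 and TCRβ in the dump as further protection. Myeloid cells and autofluorescent lung macrophages are unlikely to pass the lymphocyte, dump, CD90 and CD127 gates together. Collagenase can trim some surface markers, but that would not explain the same excess in undigested spleen.

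Widespread reporter recombination could label unrelated ILCs, but it would also turn most other leukocytes red, which would be obvious when setting the tdTomato gate, and nothing described suggests it. Bright tdTomato can spill into neighbouring channels, which the routine compensation check covers. Finally, some labelled cells may no longer express RORγt, but they still belong in a survey of expression history.

The usual response is the right one, with fairly high confidence. She should check compensation and gate placement, accept the cells as fate-mapped ILCs and continue with the same panel. The results should be reported as bead-derived numbers per organ, identified as coming from Rag1−/− mice, since those counts do not depend on the shrunken CD45 denominator.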